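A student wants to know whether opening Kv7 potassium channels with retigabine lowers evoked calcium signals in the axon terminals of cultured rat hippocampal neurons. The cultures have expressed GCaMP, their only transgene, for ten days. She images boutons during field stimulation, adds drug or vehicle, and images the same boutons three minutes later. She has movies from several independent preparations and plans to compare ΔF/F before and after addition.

**1. What would a rushed analysis get wrong?**

It might credit the drug with a decline caused by bleaching, focus drift or rundown. It might also treat hundreds of boutons on one coverslip as independent replicates, making the effect look far more certain than it is. Her vehicle recordings and independent preparations let her avoid both errors.

**2. Is terminal imaging a suitable readout here?**

Yes. Terminal signals can mislead when an ion channel has been expressed for days and calcium is then taken as evidence of excitability. Over that time, influx in axons and dendrites can return to normal, probably through local compensation, while spiking stays nearly abolished. Such experiments call for spike counts against injected current, or cell-body imaging as a fallback.

Her manipulation lasts three minutes and acts on channels already present. The ten days apply only to the indicator, which both groups share. There has been no prolonged change in channel expression to compensate for, and terminal calcium is the very quantity she wants. She can proceed as planned.

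**3. How should she carry out the comparison?**

She should align the movies, discard those with focus drift, and outline boutons using the recordings made before addition. The same outlines should be used afterwards, including for boutons that stop responding.

After subtracting background, she should calculate ΔF/F = (F − F₀)/F₀, where F₀ is the mean fluorescence just before each stimulus. She should measure responses in a fixed window, average them within each coverslip, and subtract the before value from the after value.

Finally, she should average these changes by treatment within each preparation and compare drug with vehicle across preparations, reporting the difference and its confidence interval. A larger fall with retigabine supports the straightforward conclusion that it acutely lowers evoked terminal calcium under these stimulation conditions.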